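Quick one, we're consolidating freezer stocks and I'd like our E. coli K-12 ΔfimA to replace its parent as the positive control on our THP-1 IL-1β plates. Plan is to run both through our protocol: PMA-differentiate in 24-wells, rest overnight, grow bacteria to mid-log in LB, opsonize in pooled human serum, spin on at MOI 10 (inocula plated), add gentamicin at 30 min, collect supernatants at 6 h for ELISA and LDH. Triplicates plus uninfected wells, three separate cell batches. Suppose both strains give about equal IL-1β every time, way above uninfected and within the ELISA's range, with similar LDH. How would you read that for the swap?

My first question is whether losing type 1 fimbriae should matter here. They help E. coli attach to macrophages, but spinning forces contact and serum opsonins provide another route to uptake. Mid-log cultures may also be only modestly fimbriated. Equal IL-1β is therefore plausible. The protocol could hide an adhesion defect, but you are only asking whether the mutant works as a control under these conditions.

The serum step gives me more pause. Opsonization leaves serum-resistant bacteria intact, whereas K-12 lacks O antigen and can be killed by active human complement. Both strains could arrive partly dead, and PMA-treated THP-1 cells can release IL-1β in response to LPS and debris. However, you are plating the inocula, which would reveal heavy killing in what goes onto the cells, and the parent already serves as your control after the same treatment. Killing would undermine a claim about live infection, but the wells would still show that the cells can release IL-1β and the ELISA can detect it.

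Could the match be artificial? PMA alone can raise background, but both signals sit far above uninfected wells. The readings are within the ELISA's range, so assay saturation is unlikely. The cells themselves might be near their maximum response at MOI 10, which is acceptable for a positive control. Dying cells can also spill pro-IL-1β that some ELISAs detect, but similar LDH argues against one strain matching the other through extra lysis.

I would read consistent agreement across three cell batches as good evidence that ΔfimA can replace its parent in this protocol, without concluding anything broader about fimbriae and inflammasome activation. I am fairly confident the risk is low, and I would go ahead with the swap as planned.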